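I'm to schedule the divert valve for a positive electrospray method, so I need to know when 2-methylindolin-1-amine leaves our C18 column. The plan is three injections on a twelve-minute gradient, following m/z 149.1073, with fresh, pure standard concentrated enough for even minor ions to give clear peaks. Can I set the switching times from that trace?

An oxidisable compound is meeting an energetic source, and reactive conditions can substitute a new molecule for the one sought. Extra iron in an oxygenase assay can replace a peroxide product with its isomer, probably by breaking the oxygen–oxygen bond. This amine can show up mainly at 147.0917, probably through oxidation. For trace detection I'd lead with that ion, using retention time to exclude the aminoindole degradant.

But the conversion only misleads if I need sensitivity or rely on the shared ion. I want a time, and I have signal to spare. Molecules that survive to give 149.1073 mark the amine's elution however many others are oxidised.

I'll make the three injections and set the valve around that peak, with my usual margins.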